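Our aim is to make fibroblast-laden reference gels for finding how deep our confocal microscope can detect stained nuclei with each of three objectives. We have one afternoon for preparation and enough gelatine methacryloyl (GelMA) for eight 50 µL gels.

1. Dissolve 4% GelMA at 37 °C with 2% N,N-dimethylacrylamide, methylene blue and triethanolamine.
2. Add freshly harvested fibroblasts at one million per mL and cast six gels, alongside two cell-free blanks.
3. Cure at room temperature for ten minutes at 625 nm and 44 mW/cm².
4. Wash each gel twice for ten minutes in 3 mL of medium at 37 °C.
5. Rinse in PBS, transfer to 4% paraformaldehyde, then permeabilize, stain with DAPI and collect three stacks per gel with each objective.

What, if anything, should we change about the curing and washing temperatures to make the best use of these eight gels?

At 4%, GelMA is near the low end for forming a sturdy gel, and red-light curing with methylene blue can be slow. Dimethylacrylamide should help connect the chains, but I cannot tell whether ten minutes will produce a complete covalent network. Curing at room temperature helps, because gelatine chains begin to associate as they cool. It also means that a gel could look set while depending partly on associations that melt at 37 °C.

That makes the warm washes my main concern. They would put all eight gels through a melting test, each in sixty times its volume, before fixation. Weak gels could dissolve or swell, changing the spacing of nuclei and the scattering that the depth measurement depends on.

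What does the warmth buy? It would suit cells going on into culture, but these are fixed about twenty minutes later. Illuminated methylene blue produces reactive oxygen, and the monomer may also injure cells, yet injured fibroblasts should still have stainable nuclei over that interval. Viability gives me little reason to wash warm.

Methylene blue also binds DNA, so some could remain in nuclei and dim the DAPI. Warmth would speed its removal somewhat, but the rinse, fixation and permeabilization provide further exchanges. Free dye absorbs mainly red light, so I expect little attenuation at DAPI wavelengths, and all three objectives will see the same gels.

Paraformaldehyde, meanwhile, reacts with the remaining amino groups on gelatine as well as with the cells. A marginal gel that reaches the fixative intact should gain some strength, although less if the GelMA is heavily substituted. That favours preserving the cool structure until then. Chilling during the cure seems less useful, since it could slow polymerization and make the gels cloudier.

I would keep the cure at room temperature and move both washes to room temperature too, ideally near 20 °C, staying there through fixation and staining. The warm washes might have worked, but I am fairly confident that they add risk for little benefit here. As one precaution, cure a blank and take it through the first wash before casting the rest, so that you can lengthen the exposure if it falls apart.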